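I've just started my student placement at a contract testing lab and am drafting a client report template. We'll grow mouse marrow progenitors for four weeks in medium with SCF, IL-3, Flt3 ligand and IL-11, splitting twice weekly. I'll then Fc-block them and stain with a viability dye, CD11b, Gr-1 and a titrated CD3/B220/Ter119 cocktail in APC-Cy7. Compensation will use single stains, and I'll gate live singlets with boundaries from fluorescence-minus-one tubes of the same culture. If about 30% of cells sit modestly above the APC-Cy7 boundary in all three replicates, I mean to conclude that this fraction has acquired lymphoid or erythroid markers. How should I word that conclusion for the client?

A fluorescence-minus-one boundary shows where cells fall when the cocktail is absent. Because the control comes from the same culture, it already accounts for autofluorescence and for spread from the other dyes. Live singlet gating deals with most dead cells and doublets. None of these is a good explanation for a modest shift in 30% of cells.

What that tube cannot show is whether the added reagent binds through its intended antigens. This matters because of what the culture is likely to contain. Four weeks in SCF and IL-3 strongly favors mast cells, alongside other myeloid cells and possibly macrophages. Without erythropoietin, IL-7 or Notch signaling, a large erythroid, B or T population would be surprising, although B220 can appear on nonlymphoid cells.

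Such myeloid cultures can bind conjugates nonspecifically. Cyanine tandems such as APC-Cy7 can stick to monocytes and macrophages, and ordinary CD16/32 blocking does not reliably prevent it. Titration reduces this background without establishing specificity. Agreement among three replicates does not help either, since the same cells would bind the same reagent each time.

CD11b and Gr-1 will help describe the shifted cells, but cannot establish why they stained, and pooling three antibodies conceals which one is responsible. The missing comparison is an irrelevant antibody carrying the same dye, which should reproduce the shift if it is background.

Word the template as: "Approximately [X]% of live single cells showed low-level CD3/B220/Ter119 cocktail signal above the fluorescence-minus-one boundary. This may reflect nonspecific binding and does not establish lymphoid or erythroid marker acquisition." Include one tube with concentration-matched APC-Cy7 isotype controls replacing the cocktail, and report its percentage alongside. Background binding is the likelier explanation, though unproven.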